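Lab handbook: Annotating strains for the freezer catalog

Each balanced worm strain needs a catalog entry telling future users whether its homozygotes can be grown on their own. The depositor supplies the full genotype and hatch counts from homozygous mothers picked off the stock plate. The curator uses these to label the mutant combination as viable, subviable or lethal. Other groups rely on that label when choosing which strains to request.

A homozygote's hatch rate can depend on a balancer that only its parent carried.

1. Record the parental balancer, because the count may reflect it.
2. Label a combination lethal only after a different balancer, preferably over the other locus, also gives zero. Recounting one stock repeats any bias.
3. For him-6 with mus-81 or slx-1, request stocks with hT2 over the chromosome I mutation. Expect about 15–20% hatching, where nT1 gives none.
4. Check other genotypes individually, because evidence beyond these two is thin and some zeros are real.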